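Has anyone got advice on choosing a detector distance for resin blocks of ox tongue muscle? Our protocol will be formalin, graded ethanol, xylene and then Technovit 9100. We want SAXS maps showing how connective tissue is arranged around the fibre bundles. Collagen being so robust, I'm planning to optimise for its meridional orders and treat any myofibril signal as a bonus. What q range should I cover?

Cover a wide range, because the signal you consider a bonus is the one that survives. In that resin, collagen's meridional peaks disappear. They make it through formalin, ethanol and xylene and are lost at embedding, and nobody knows why. Their absence is no sign of absent or diseased collagen. The equatorial (1,0) and (1,1) myofibril peaks remain, broader and about 40% higher in q.

This is based on only a little bovine muscle, so run a pilot from one tongue. Scan a raw piece, a piece pulled out after xylene, and a finished block, each with visible connective tissue, at the thickness and exposure you plan to use. That tells you which stage changes each peak, and whether your raw tissue has myofibril peaks at all.

Look at summed profiles in both directions before fitting. For embedded muscle, try two Gaussians starting at 1.4 times native q, check for a ratio near √3, and describe the spacings as processing-altered.

For your connective tissue maps, stop after formalin and scan the tissue sealed against drying.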